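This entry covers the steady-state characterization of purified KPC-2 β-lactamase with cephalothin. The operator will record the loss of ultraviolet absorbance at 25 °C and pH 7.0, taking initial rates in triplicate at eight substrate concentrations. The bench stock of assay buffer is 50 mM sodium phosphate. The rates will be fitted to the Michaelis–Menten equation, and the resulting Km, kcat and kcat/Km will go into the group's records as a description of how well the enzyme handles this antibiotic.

1. Leave the phosphate stock on the shelf. At pH 7, phosphate competitively inhibits KPC-2, with an apparent Ki of about 7 mM. The bench buffer would raise the cephalothin Km at least threefold without consistently changing kcat, so the enzyme would look less efficient.

2. Prepare 10 mM HEPES with 150 mM NaCl at pH 7.0, containing 0.1 mg/mL BSA, and use it for both enzyme and substrate. This is the step that matters most. Expect a kcat/Km about five times that in the bench buffer. Diluting the phosphate to 10 mM recovers only part of the difference.

3. Resist making the HEPES stronger. It also raises the cephalothin Km, roughly tripling it between 10 and 100 mM.

4. Measure initial rates on both sides of Km and fit v = kcat[E][S]/(Km + [S]). A substrate range chosen for phosphate may need extra low points, because Km will now be smaller.

5. Repeat the replicated curves across 10 to 100 mM buffer, holding pH constant and balancing ionic strength with NaCl so that neither can explain a change. A trend in Km or kcat means that the constants depend on the buffer mixture. To test for competition, fit all the curves together and compare inhibition models.

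6. Do not convert phosphate results by calculation. The Ki is too rough for that, and a general buffer or salt effect may contribute. If you must use phosphate to match earlier work, report the constants as apparent.

7. Record the buffer, its concentration and the salt, and compare only values that share all three. The HEPES result is not the enzyme's ceiling. Efficiency is higher still in 50 mM Tris-HCl without added salt, but Tris buffers poorly at pH 7, so enter the dilute HEPES values as the group's reference.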